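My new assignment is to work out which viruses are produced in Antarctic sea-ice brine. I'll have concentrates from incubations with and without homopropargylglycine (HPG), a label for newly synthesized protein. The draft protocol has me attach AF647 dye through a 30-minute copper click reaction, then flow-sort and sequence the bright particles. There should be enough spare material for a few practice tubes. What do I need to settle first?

I need to choose the reaction time. In Pacific coastal seawater, six hours yields brighter, still sequenceable viruses with less background, while 30 minutes can hide them. Brine might behave differently, but if it doesn't, I could miss my targets.

I'll split labeled and unlabeled concentrates between both times, change nothing else, and compare counts and separation against each time's own control. If six hours separates better and a small sort gives viral sequences, I'll adopt it. If 30 minutes works at least as well, I'll keep that.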